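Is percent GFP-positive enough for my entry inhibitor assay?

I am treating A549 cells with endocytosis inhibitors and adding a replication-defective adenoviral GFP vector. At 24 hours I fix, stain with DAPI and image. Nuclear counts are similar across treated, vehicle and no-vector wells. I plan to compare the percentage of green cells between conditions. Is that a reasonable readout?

**Best answer:** Yes. Scoring by GFP becomes misleading when a virus fuses and kills its host cells, as mouse hepatitis virus does in L929 cultures. Dying syncytia can then go dark while remaining attached, and you have to find them separately as clusters of DAPI-stained nuclei.

You are using a replication-defective adenoviral vector, which does not fuse these cells or take them through a lytic cycle in this assay. There is no population of dead, fused cells for a clustering step to recover, and it could mistake ordinary crowding for infection.

Go ahead with your plan. Segment nuclei, set the GFP threshold from no-vector wells, and divide positive cells by total cells. Calculate percent inhibition as 100 × (vehicle − treated) / (vehicle − no-vector), with control means from the same plate. Keep reporting nuclear counts, since their stability argues against substantial cell loss. Describe the result as reduced transduction, because GFP depends on gene expression as well as entry.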